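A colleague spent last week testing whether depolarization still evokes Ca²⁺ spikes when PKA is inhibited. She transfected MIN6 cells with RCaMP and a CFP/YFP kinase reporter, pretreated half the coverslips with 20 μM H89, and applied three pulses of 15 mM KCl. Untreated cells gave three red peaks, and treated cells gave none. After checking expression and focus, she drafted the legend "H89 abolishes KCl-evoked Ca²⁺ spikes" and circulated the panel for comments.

The legend overreaches, because RCaMP binds Ca²⁺ weakly enough to stay flat through real spikes under H89. She should prepare matched coverslips expressing RCaMP and YC-Nano50, which has roughly twentyfold higher affinity. The kinase reporter must be omitted because it shares YC-Nano50's fluorophores.

She should then repeat the pulses with and without H89, maintaining it through washes, and verify both indicators in controls. Reversible yellow/cyan rises that track KCl and exceed buffer-only changes would establish persisting spikes. Even "no detectable spikes" requires a silent YC-Nano50 that is unsaturated at rest.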